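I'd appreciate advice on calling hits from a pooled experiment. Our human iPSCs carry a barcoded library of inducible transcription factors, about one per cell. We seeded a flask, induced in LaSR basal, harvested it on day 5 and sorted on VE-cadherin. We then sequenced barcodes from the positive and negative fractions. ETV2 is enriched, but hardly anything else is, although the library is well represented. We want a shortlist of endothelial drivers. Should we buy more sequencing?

Most people would sequence deeper, but extra reads cannot reveal a factor whose cells never converted. Your whole library experienced one medium and no passage. SOX17 can be nearly silent that way yet turn on VE-cadherin in roughly two-fifths of cells after sparse replating. Even ETV2 can convert about three times better in plain DMEM/F12.

Divide the pool into six replicated arms: LaSR basal, mTeSR and plain DMEM/F12, each with and without a day 2 passage. Keep maintenance medium and growth factors identical, and include uninduced controls. For the passage, use Accutase and reseed at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and uninterrupted doxycycline. Use enough flasks to preserve barcode coverage.

Sort on VE-cadherin again. Within each arm, divide each barcode's frequency among positive cells by its frequency in that arm's unsorted harvest, since passaging may select cells. Shortlist factors reproducibly enriched in any arm.

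Replating is supported mainly by SOX17 in one line and may not help other factors, so retest candidates individually in a second line, counting converted cells.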